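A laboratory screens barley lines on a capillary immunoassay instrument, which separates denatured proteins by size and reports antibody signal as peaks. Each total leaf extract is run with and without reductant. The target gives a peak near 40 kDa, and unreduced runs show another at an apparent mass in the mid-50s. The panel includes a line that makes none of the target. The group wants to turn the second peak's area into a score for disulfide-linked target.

Begin with what contributes to a peak. Signal comes from specific binding plus weak nonspecific binding, and the latter matters when a protein is as abundant as the Rubisco large subunit (RbcL).

At RbcL's position, let C be the signal from a target complex, and let Bu and Br be the unreduced and reduced backgrounds. Then:

Unreduced area = C + Bu

Reduced area = Br

Difference = C + (Bu − Br)

The difference equals C only if reduction leaves background unchanged. However, RbcL can give more nonspecific signal when unreduced, so a peak can appear even when C is zero. RbcL should be the first suspect.

The needed control must remove C while preserving Bu. Locate RbcL with a total protein run, then run the null line **unreduced**, with matched RbcL loading. Estimate:

C ≈ unreduced sample area − unreduced null area

Score a complex only if this excess is reproducible, ideally with accompanying monomer loss. The effect rests on limited membrane blot evidence, so compare reduced and unreduced null runs to check it in capillaries.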